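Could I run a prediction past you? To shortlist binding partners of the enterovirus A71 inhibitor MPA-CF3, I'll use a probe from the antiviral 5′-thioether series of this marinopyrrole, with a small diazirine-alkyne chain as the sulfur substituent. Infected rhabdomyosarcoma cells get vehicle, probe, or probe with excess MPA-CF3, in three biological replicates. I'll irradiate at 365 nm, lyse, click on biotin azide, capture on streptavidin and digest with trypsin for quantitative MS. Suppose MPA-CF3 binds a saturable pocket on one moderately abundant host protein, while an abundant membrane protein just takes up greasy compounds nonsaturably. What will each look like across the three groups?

Competitive photolabelling works best with a probe that preserves the parent's binding, a reasonably soluble competitor and little interference with the light, so I would check your marinopyrrole against those requirements.

The added chain could change potency or toxicity, but it would have to largely abolish pocket binding, or damage cells during labelling, to overturn the prediction. You are placing a small group at a position that already tolerates thioethers with antiviral activity. A modest affinity shift is more likely, and that would change signal strength while preserving the pattern.

Marinopyrroles are also greasier and absorb more near-UV light than an ideal competitor. Excess parent could sequester probe in aggregates or shade it, imitating competition. At tens of micromolar in a shallow layer, shading should be small, and substantial sequestration would lower labelling across many proteins together. Your membrane protein provides a useful check on both effects.

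I expect the pocket-bearing protein to be near background with vehicle, clearly enriched with probe, and substantially reduced with excess MPA-CF3, approaching background if the parent occupies most sites. The membrane protein should also be low with vehicle and strongly enriched with probe, possibly more than the true binder, but remain about equally enriched with competitor because there is no limited site to fill. Shortlist on both probe-over-vehicle enrichment and loss with competitor. That will retain the first protein and reject the second, giving you a binding partner whose antiviral role can then be tested.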